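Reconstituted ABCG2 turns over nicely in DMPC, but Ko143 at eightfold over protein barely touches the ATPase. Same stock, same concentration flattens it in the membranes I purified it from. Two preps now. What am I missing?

Most likely it's the lipid. Ko143 probably reaches its pocket through the bilayer, and short, saturated lipids like DMPC can support turnover yet leave a modest excess of such an inhibitor doing little. Poor penetration is a possible but unproven reason. ABCG2 also depends strongly on cholesterol, and DMPC makes a thin bilayer, so ATP turnover may no longer respond properly to the drug pocket. That would give a high plateau even at saturating Ko143, and little stimulation by a substrate such as estrone sulfate. Either way, reconstitute into brain polar lipid or POPC with about 20 to 30 mol% cholesterol, remove the detergent thoroughly, and assay at 37 °C.

Titrate both preparations at the same lipid-to-protein ratio, from about 10 nM to 10 µM, extending to a 300-fold excess if needed and soluble. Preincubate for an hour at room temperature, with constant DMSO of 1% or less. Add Ko143 straight from DMSO to the vesicles, since aqueous intermediate dilutions lose compound to plastic.

The lipid could also be soaking up your Ko143. If the proteoliposome assay contains much more lipid than the membrane assay, the same dose is diluted accordingly. The membranes probably also contain less ABCG2, making the true excess there much larger. Run another curve with enough empty liposomes to triple the lipid. If it shifts rightward, use less lipid or modestly more inhibitor. Doses approaching the lipid concentration can disrupt the bilayer and mimic inhibition.

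Finally, some of the turnover could belong to a copurifying ATPase, which would recur in both preps. Vanadate resistance would point that way, although sensitivity wouldn't prove the activity is ABCG2. The decisive control is the inactive E211Q mutant purified identically. If that still turns over, add a size exclusion step or an ATP and magnesium wash on the affinity column to remove chaperones.

I'd titrate both lipids first, each against its own DMSO control, with the original membranes alongside, and keep the mixture that preserves turnover and responds at a low dose.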